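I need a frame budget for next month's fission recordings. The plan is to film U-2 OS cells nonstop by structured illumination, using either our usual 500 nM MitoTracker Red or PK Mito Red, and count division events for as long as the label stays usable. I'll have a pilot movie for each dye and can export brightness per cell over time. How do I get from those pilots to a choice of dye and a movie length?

I can only count fission from light that comes from mitochondria, so the budget has to rest on that. With these settings, MitoTracker Red turns up in the endoplasmic reticulum (ER) within tens of frames, and that signal keeps gaining on the mitochondria. Brightness per cell counts all of it. I could end up choosing a dye, and a long movie, on the strength of glowing ER. PK Mito Red at the same concentration gets there too, only later, so both pilots need the same treatment.

First I'll try an automatic threshold on every frame. I need to look at the masks, especially late ones, to see that faint mitochondria stay in and bright ER stays out. Then I'll plot mean intensity within the mask beside the whole-cell curve. For each dye I'll note the frame at which 20% is lost and the fraction left at the end, since they may only separate late. That curve mixes bleaching, leakage and swelling, which suits me, because usable signal is what I'm budgeting.

I'll also plot unscaled whole-cell, mitochondrial and non-mitochondrial intensity, and compare an unexposed field in the same dish with frame one. An outside rise confined to the filmed field means light drives it. If both fields are raised, I'll suspect time or loading. A purely relative rise could be signal that was always there, or new leakage hidden by bleaching.

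Two more things need separate scores. I'll locate stray signal with line profiles against an ER marker. I'll also track mitochondrial full width at half maximum and record when it reaches 125% of its starting value, since swelling can come without visible leakage.

If the curves diverge, the mitochondrial one picks the dye. As my working cutoff, I'll end the movies at 20% mitochondrial loss or the swelling mark, whichever comes first.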